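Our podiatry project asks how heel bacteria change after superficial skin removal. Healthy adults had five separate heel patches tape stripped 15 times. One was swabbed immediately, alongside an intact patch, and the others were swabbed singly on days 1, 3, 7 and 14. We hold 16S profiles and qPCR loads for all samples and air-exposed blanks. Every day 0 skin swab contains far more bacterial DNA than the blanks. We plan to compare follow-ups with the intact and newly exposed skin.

Reference selection: The swab taken immediately after stripping will serve as the deep baseline. Such a swab is unsuitable when the tape has removed essentially all the colonised layers. On the upper buttock this tends to happen by 15 strips, leaving a contaminant profile that exaggerates later distances, so the reference there is taken separately at about 10.

Our 15-strip heel swabs are well above background. The exposed layer therefore still holds a measurable community, and there is no reason to substitute a shallower one. Reports on depth limits are mixed, and counts need not transfer between sites, so the analyst should verify and tabulate each baseline's load beside its blank.

Primary analysis: We will compute weighted UniFrac between each follow-up and the same person's two day 0 samples. Pairing within people prevents individual differences from swamping those between layers. Both distance curves will be presented, since the surface comparison alone could miss a return towards the deeper community. A remaining gap at day 14 will not be interpreted as permanent change.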